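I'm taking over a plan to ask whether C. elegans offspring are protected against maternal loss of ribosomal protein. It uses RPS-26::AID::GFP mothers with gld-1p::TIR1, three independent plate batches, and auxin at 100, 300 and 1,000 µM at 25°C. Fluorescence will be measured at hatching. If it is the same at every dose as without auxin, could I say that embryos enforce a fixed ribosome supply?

All these conditions share one means of delivering degradation. If that means can't influence the stage I measure, every dose will fail together, and a flat curve will look like biological regulation.

Here the shared element is gld-1p, which leaves hatchling RPS-26 unchanged up to 1 mM. Why is unknown: later synthesis might refill the pool, or expression might be too weak or mistimed. I would be claiming a fixed supply when another driver can lower it.

So the driver gets changed before any titration. I'll make sun-1p::TIR1 homozygous, since it acts in germline and early embryo, and treat L4 mothers with 250 µM for 24 hours. I expect only about 12% less fluorescence per body area, so I'll image around 100 hatchlings per condition. I'll also follow their first six hours, because that deficit slows growth before fading during L1.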